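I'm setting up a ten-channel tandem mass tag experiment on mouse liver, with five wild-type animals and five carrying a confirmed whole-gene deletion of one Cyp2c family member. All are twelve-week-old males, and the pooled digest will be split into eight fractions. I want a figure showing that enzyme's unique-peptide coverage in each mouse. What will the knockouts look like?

Your positives and negatives will be measured together, in the same spectra. Whenever that happens, peptides supplied by some samples tend to acquire signal in the other channels too, an effect attributed to co-isolation and reporter ion interference.

The wild types will supply the peptides here, and the knockouts may show about 90% of them. Your figure would suggest that the deletion had failed.

Coverage helps to distinguish absence only in separate runs, where background is patchy and weak. For this batch, plot each exclusive peptide's intensity by mouse, using the confirmed knockouts as the background level. Wild types may stand about ninefold higher, though the margin can fall to 2.5-fold, or twofold for weak peptides. Show the genotyping or a blot with a specific antibody beside it as independent confirmation.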